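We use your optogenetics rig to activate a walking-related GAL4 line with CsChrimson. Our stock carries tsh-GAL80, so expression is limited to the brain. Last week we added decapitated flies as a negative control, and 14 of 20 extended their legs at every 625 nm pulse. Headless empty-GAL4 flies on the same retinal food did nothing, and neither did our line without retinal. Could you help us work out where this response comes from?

My best bet is descending neurons. Their cell bodies are in the head, beyond the reach of tsh-GAL80, but their severed axons still carry CsChrimson and can drive the nerve cord for hours. Your controls show that the response needs both the driver and retinal, so a light artefact is unlikely.

The other candidates are nerve cord or leg sensory neurons that escape tsh-GAL80, or loss of GAL80 from the stock.

To distinguish these, stain brain and nerve cord for the tag on your CsChrimson (anti-GFP recognises mVenus), and inspect the legs. Neck axons without labelled cord or leg cell bodies indicate descending neurons. Local cell bodies suggest escape, and a pattern matching GAL4 alone suggests loss.

If you find escape, try an Otd-nls:FLPo intersection or a split-GAL4. Either way, use empty-GAL4 and no-retinal flies as your negative controls.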